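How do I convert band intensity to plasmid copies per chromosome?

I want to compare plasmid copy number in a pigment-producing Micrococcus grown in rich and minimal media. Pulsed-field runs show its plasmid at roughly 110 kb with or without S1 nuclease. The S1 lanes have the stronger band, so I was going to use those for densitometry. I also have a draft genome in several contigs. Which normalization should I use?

Find out what the band contains before normalizing it. S1 may be releasing a second, similarly sized circular plasmid from the well. Your measurement would then sum two replicons that could respond differently to the medium. The stronger band suggests this without proving it.

Search the unplaced contigs for replication genes, and check possible circles by outward PCR and junction sequencing. Keep candidates whose lengths disagree with the gel, since linear plasmids can assemble short.

Most importantly, transfer untreated and treated lanes together with their wells, and hybridize with a probe unique to each candidate. One probe marking both bands, with another moving from well to band, reveals two plasmids.

Do not assume that the freely migrating one is linear, as circles sometimes migrate too. A single restriction cut far from its putative ends gives two shorter pieces if it is linear and one full-length piece if it is circular.

Then quantify each validated replicon separately by calibrated qPCR on total DNA, dividing copies of its unique target by copies of a single-copy chromosomal target.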